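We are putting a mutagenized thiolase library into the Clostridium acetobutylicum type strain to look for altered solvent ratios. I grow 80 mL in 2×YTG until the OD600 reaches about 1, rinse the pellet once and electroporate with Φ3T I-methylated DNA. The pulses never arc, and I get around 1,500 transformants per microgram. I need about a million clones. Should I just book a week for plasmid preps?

Collect your cells much sooner, at OD600 0.2–0.25, and start with 400 mL to offset the thinner culture. Rinse them twice with cold anaerobic electroporation buffer, take them up in 2 mL and add DMSO to 10%. They reportedly keep at −80°C in this form. Your current efficiency would demand nearly 700 µg of DNA, while young cells could reach your target in a pulse or two. That improvement has not appeared consistently across labs, so measure it against your present routine with a control plasmid first.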